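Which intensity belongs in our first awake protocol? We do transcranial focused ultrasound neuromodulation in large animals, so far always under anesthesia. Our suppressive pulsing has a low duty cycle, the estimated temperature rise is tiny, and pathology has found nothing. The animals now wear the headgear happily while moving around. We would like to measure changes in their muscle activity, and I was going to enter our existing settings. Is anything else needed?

Yes, you need a short tolerance test for every animal before data collection. Your evidence shows that the tissue is unharmed, but a conscious animal may still be disturbed by the exposure. With sheep, expect that most may shake their heads or start suddenly, however comfortable they are in the headgear. Nobody knows why, though sensation in the scalp is a candidate.

Run your suppressive pulsing for roughly ten seconds and watch. Whenever the animal responds, drop the intensity and try again, stopping when it takes no notice. If you add excitatory pulsing, check that separately with five bursts. Write down each animal's level and use it for its off-target controls too.

Budget for ending at about one third of your anesthetized intensity, which for sheep at 250 kHz means roughly 5 W/cm² pulse-average in situ. That guide has a narrow evidence base, so let your own animals decide. Suppression can still be measurable there. Check with bilateral electromyography for a reversible contralateral dip of a few percent that is missing from control sessions.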